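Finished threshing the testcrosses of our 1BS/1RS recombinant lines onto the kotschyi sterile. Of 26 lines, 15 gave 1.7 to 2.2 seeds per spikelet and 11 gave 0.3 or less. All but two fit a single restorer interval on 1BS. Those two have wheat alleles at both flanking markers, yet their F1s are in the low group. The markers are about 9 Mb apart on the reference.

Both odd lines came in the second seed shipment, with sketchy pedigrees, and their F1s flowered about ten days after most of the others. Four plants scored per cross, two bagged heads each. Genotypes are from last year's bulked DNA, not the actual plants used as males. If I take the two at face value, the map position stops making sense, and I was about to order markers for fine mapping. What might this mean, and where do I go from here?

My best bet is that the two males didn't have the genotypes on file. Mixed, segregating or mislabelled seed would fit both the shared shipment and the bulked DNA. Keep the interval from the other 24 as your working position, with these two marked unresolved.

Run both flanking markers on the scored F1s, using leftover straw or chaff, or else on remnant F1 seed. Also type eight to ten individuals from each original packet. Every F1 gets 1RS from its mother, so look for the paternal wheat alleles. If either is missing, the old genotype doesn't describe that cross, and the conflict may disappear.

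If both are present, suspect stress during the later flowering, especially heat. Repeat with genotyped males and about eight F1s each, staggering a good restored cross so that it flowers alongside them. Recovery, or poor set in that check too, points to environment.

Should they stay sterile beside fertile checks, don't call them nonrestorers yet. In this cytoplasm an F1 can be nearly sterile despite a working restorer, possibly because of genetic background. Pollinate the F1s with the maintainer and score offspring carrying the recombinant arm. About 2 seeds per spikelet means the restorer is there and your interval holds. Persistent sterility suggests a nonrestoring 1BS allele or weakening modifiers. An internal rye segment or deletion is also possible, and three or four markers within the interval would test for a large one.

Order those few now, as you'll need them anyway, and hold the full set until the regenotyping is back.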